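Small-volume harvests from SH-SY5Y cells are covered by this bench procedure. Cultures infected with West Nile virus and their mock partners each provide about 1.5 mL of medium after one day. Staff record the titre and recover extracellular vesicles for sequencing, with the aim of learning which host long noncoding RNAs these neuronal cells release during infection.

1. Clarify every harvest, mocks too (5,000 × g, 1 hour, 4°C), to remove debris.
2. Add RNase A (1 U/mL) without detergent now, because heating alone leaves some viral RNA.
3. Heat for 1 hour at 56°C. Virions, which would otherwise contaminate the pellet, open to digestion, while hardier vesicles shelter their RNA.
4. Pellet denatured protein (3,000 × g, 15 minutes, 4°C), then precipitate vesicles from the supernatant.

Validation is limited, so first verify clearance by RT-PCR and plaque assay, and vesicle survival by electron microscopy. Keep samples contained until inactivation is confirmed.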